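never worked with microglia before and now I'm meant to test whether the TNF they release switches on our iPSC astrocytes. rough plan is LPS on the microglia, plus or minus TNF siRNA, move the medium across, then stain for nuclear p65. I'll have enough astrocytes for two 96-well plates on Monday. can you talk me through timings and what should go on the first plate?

Use the first plate to find the right dilution and timing, since the TNF left after knockdown, along with other cytokines, may still drive p65 fully nuclear.

For Monday, transfect the microglia on Thursday or Friday with TNF or non-targeting siRNA. They transfect poorly and can be activated by it, so keep untransfected wells too. On Monday morning, give 100 ng/mL LPS in astrocyte medium for 4 to 6 hours, then spin the medium and save aliquots for TNF ELISA. If the astrocytes are only being seeded on Monday, freeze the medium and let them settle for two or three days.

Run these in duplicate at 30 and 60 minutes:

- Use plain medium and 10 ng/mL TNF to set your range.
- Include unstimulated microglial medium, and LPS medium incubated without cells, because LPS carries over.
- Test stimulated medium from both siRNA groups neat and at 1:4, 1:16 and 1:64.
- Preincubate stimulated control medium, neat and at 1:16, with TNF-neutralising antibody or isotype (about 5 µg/mL, one hour).

Fix in 4% formaldehyde for 15 minutes, permeabilise, stain with a nuclear counterstain, and measure nuclear to cytoplasmic p65.

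Save plate two for fresh microglial preparations, with TNF added back as a rescue. Use the same dilution for both groups, chosen so that the control response is just below its plateau. A difference there shows that TNF contributes at that dose, so report the neat result too. If knockdown is poor, the antibody can answer your question. If neutralisation is only partial, add IL-1 receptor antagonist.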